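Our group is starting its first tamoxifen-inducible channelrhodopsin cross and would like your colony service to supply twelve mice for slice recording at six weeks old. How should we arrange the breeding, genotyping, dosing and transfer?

Allow about three months. We'd mate six heterozygous CreER females to homozygous Ai32 males, aiming for 30 to 36 pups, half carrying both alleles. Double that if you need one sex. We'd genotype for both at P10 to P12.

A reasonable starting dose is 75 mg/kg tamoxifen in corn oil, intraperitoneally, daily from P14 to P16, leaving nearly four weeks for channelrhodopsin to accumulate. Keep at least three weeks between dosing and recording, since labelled cells may have too little opsin to fire before then. Keep two extra double carriers as oil controls, housed separately, to check for leak.

We'd transfer by P35 for a week's acclimatization. Staggered matings will spread out your recordings and let you check photocurrents and spiking in the first litter, as the wait may differ between drivers.

Please send us the driver line, your weekly recording capacity and your animal approval covering dosing before weaning.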